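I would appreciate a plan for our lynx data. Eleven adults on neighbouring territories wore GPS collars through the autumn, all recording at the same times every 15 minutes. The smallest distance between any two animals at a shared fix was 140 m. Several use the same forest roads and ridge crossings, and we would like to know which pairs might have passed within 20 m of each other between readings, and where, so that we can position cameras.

Interpolate the tracks. Smoothing animals separately can erase observed contacts, which matters when companions are often recorded within the contact distance. Your closest recorded separation is 140 m, so every raw rate at 20 m is zero and there is nothing to erase.

Fit a continuous-time movement model to each lynx, predict positions on a common one-minute grid, and flag separations of 20 m or less. Merge consecutive flagged minutes into encounters and map them by pair. These are possible meetings, and any sites that recur are sensible places for cameras.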